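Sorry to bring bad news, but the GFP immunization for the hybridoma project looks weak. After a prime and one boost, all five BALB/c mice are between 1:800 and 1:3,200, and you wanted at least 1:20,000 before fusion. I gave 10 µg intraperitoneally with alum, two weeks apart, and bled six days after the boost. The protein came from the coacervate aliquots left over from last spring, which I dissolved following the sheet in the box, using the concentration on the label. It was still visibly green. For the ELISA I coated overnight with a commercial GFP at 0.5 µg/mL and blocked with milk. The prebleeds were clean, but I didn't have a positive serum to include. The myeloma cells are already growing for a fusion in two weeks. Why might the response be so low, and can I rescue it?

This is probably rescuable. Most likely the mice just need more immunization: GFP is a modest immunogen, two 10 µg doses in alum is light, and day six is slightly early. Next I'd suspect the aliquots, since incomplete release lowers the dose and leftover polymer can hinder alum adsorption. Green only shows that some GFP is folded. The ELISA could also be underreading.

1. Repeat the ELISA with a commercial mouse anti-GFP control, coating both GFP preparations at 0.5 and 2 µg/mL. Much higher titres on the heavier commercial coat would implicate the assay.
2. Spin a dissolved aliquot and run supernatant and pellet on a gel against known GFP amounts. Also spin some alum mixture, where a fluorescent supernatant means poor adsorption.
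3. Boost two to three weeks after the last dose with 25 to 50 µg of fresh, polymer-free GFP in alum, and bleed ten days later.
4. If a mouse reaches 1:20,000, rest it at least three weeks from that boost, then give GFP in saline three to four days before fusion. Otherwise, boost with a stronger adjuvant covered by our protocol and start backup mice.

Plan on delaying the fusion by about three weeks. Freeze the myeloma cells now and thaw them ten days beforehand.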